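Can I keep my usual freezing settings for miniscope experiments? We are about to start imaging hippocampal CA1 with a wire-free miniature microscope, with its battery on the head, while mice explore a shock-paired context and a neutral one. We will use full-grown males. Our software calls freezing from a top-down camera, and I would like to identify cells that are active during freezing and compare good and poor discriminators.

Possibly, but first check that a freezing mouse still looks different from a resting one while wearing the scope. Adult male C57BL/6N mice carrying a W2100 wireless transmitter have trouble moving, and they hold still with the nose down or the head tipped, parking the device on the floor or against a wall. Freezing and rest look alike in those positions, and an inactivity threshold counts both. I can't tell you that your microscope will do the same, but you are also reading stillness as fear in an animal with hardware on its head, and using big males is no guarantee.

Here is what I would do before committing the cohort:

1. Take three or four mice with lenses and baseplates that have never been conditioned.
2. Add a side camera to the test chamber, since head posture is hard to judge from above.
3. Film each mouse for a complete session with the scope and battery, and for another without them. Counterbalance which comes first.
4. Compare seconds immobile and seconds with the head propped, and look for effortful walking.
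5. If heads are held normally and mobility is about the same, use your usual scoring.
6. If the scope adds propping or stillness, try a lighter configuration or a counterbalanced tether. These are just sensible things to attempt, so repeat both sessions with the new arrangement.

If the postures won't go away, don't report freezing from the imaged mice. I wouldn't bank on hand scoring, as a person would be looking at the same postures. Put a separate cohort through the same protocol without scopes to measure freezing, and restrict the imaging analysis to comparisons that need no freezing labels, such as activity in each context against a preconditioning baseline. Both data sets will be usable, though they won't demonstrate that the cohorts learned equally, and you will lose your freezing-cell analysis and your ranking of discriminators.

Those are the two things you most want, so film the pilot mice now and hold off on conditioning until you have compared the videos.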